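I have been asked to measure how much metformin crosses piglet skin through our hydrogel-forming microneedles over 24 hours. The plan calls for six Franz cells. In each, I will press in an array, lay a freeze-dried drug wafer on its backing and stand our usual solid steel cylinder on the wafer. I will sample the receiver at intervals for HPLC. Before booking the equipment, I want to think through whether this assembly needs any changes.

Keep the steel cylinder and run it as written. The trouble I remember arises with liquid reservoirs: solid steel blocks the liquid, and a light, loose basket used instead under PEG 400 can leave arrays displaced, unswollen and delivering nothing. That is where I would try an open grid clamped over a spacer. My drug, though, is in a wafer lying directly on the backing, beneath the weight. Nothing has to flow past the cylinder. I will look at the needles on dismantling, as always, and book the six cells with our ordinary weights.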